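Dear colleague,

Altered-feedback software is supposed to let speech researchers control what people hear of their own voices. Set to remove all vowel variability, it can still deliver about half, probably owing to tracking and filtering errors. If speakers behave as before, hearing looks unimportant. Only measuring the headphone output shows what was really removed.

I mention this because anyone who orders an influence to stop, and assumes that it has, risks declaring it unnecessary while it is still acting.

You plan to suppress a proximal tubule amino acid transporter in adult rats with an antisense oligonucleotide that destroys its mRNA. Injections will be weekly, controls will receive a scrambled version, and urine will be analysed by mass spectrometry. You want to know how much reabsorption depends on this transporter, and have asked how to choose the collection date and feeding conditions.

Your treatment also acts a step away from the thing you want removed. The oligonucleotide is your software setting, and the transporter in the membrane is your headphone output. Protein already made is untouched, and tubule cells live a long time. An early collection could therefore give nearly normal urine and persuade you that the transporter hardly matters.

In mice, cortical LAT4 outlasts its mRNA by weeks, falling only about 30% two weeks into inducible deletion, and about 90% by five weeks with a booster. I can only suspect the same of your protein, and antisense may also leave some synthesis that waiting won't remove. So maintain dosing, and blot cortex and medulla separately in pilot rats at two, four and five weeks. Book collection provisionally for week five, requiring about 90% cortical depletion. For the preceding week, feed matched groups isocaloric 18% or 40% casein, so that spare capacity is less likely to hide the defect.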